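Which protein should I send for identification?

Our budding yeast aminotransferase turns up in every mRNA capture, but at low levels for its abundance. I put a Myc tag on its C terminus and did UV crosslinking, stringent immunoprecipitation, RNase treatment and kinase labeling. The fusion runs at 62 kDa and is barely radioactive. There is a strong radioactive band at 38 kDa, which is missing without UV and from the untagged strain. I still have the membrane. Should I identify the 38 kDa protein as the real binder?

The usual reading assigns anything away from the predicted mass to a co-purifying protein, but that assumes all copies of your enzyme migrate and bind alike. A barely visible form can carry most of the label.

Probe your whole membrane for Myc and take a series of exposures. If a tag-dependent band lines up at 38 kDa, calculate (radioactivity − background) / Myc signal separately at 38 and 62 kDa, avoiding saturation. Pooling the Myc signals would understate the minor form's labeling.

With a smaller species, the crucial next job is excluding cleavage after you broke the cells. Its presence in the no-UV sample cannot do that. See whether it accumulates as lysate stands, fades with protease inhibitors, or disappears with an N-terminal tag. The last result indicates a fragment without telling you when it formed. Claim an RNA-binding subpopulation only after ruling out cutting in the lysate.

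If no Myc band matches, a partner remains plausible, and denaturing repurification and mass spectrometry make sense. Either way, faint label at 62 kDa could reflect poor kinase access to bound RNA.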